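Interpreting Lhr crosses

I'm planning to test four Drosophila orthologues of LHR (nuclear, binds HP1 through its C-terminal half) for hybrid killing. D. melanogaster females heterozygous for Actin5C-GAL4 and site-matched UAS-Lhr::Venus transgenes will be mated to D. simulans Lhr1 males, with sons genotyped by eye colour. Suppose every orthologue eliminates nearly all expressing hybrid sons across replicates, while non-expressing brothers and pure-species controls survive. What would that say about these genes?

Venus is a bulky addition to a small protein that must bind HP1, so it is natural to wonder whether the fusions behave like native LHR. However, a tag that disrupted folding or binding would be expected to weaken killing, which would matter if an orthologue had failed. Here all four kill. For the tag to explain that, it would have to create a new toxicity confined to hybrids, since the pure-species controls survive. That is far less plausible than LHR retaining its known activity.

The result would mean that all four orthologues can supply the hybrid-killing function missing from Lhr1, reversing its rescue of sons. The surviving brothers tie death to expression, the pure-species controls tie it to the hybrid background, and the shared insertion site removes position differences between constructs.

The capacity to kill hybrid males is therefore conserved among these proteins and was probably present in their common ancestor, without being a novelty of D. simulans LHR. This applies to Actin5C-driven expression, and their potencies at native levels could still differ.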